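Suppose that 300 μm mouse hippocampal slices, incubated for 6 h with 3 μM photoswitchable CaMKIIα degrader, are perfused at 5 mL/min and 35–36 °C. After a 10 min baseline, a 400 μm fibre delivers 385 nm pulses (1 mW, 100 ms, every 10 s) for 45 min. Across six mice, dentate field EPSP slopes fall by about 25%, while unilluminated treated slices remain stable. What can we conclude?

Your dark slices show that the compound and recording time do not cause rundown, so the question is what the light does. Photoswitchable degraders are generally developed in thin cell cultures, where light and compound reach every cell. A slice scatters and absorbs 385 nm light, so activation will be strongest in roughly the upper hundred micrometres. However, six hours allows substantial loading, and field recordings commonly sample that depth. Incomplete penetration would mainly shrink the effect.

Unlike many cultures, your slice also has to maintain synaptic transmission, which is sensitive to temperature and oxidative stress. Could light alone depress it? Your 1% duty cycle gives an average power of only 10 µW. With perfusion at 5 mL/min, warming should be roughly a tenth of a degree or less, far too little for a 25% fall. Photochemistry deserves more attention, since 270 pulses deliver 27 mJ, or about 20 J/cm² at the fibre tip. That is not a trivial dose, but it falls with spreading and depth, arrives over 45 minutes, and is at a wavelength that DNA and proteins barely absorb. Some flavin-mediated oxidation is possible, though I think it unlikely to account for a depression this large.

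The method also relies on working ubiquitin ligase and proteasome machinery. Healthy slices at 35–36 °C should retain both, and local protein loss within tens of minutes is plausible, although your recording does not measure it.

You can conclude that illumination depresses dentate transmission in treated slices by about 25%, most likely by activating the degrader. That is consistent with CaMKIIα helping to maintain basal synaptic strength. Before stating that degradation is the cause, give vehicle-treated slices the same light, which I would expect to leave them stable, and show local CaMKIIα loss. Protection by proteasome inhibition, or no effect from an analogue unable to recruit the ligase, would separate degradation from other actions of the illuminated compound.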